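A hasty reader of a bone graft section calls every round hole a fat cell. Yet some holes contain no fat, and are probably pockets of the gel used for implantation. Without a stain for fat, the graft is credited with tissue it never made.

Automated pollen scoring can be similarly generous. Certain varieties carry small stained blobs that are counted as living grains, raising their apparent viability until a minimum size is imposed. Both methods accept a shape as proof of identity.

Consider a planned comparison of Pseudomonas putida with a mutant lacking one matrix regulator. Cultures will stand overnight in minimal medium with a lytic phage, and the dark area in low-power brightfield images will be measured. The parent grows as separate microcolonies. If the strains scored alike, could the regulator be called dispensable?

Not yet, because dark patches, like holes and blobs, have more than one origin. In Vibrio cholerae, phage lysis lets matrix-deficient strains form large aggregates that wild type lacks. If P. putida does likewise, these would make up the mutant's shortfall and hide its defect.

Calibrate segmentation on a matrix-null strain grown with and without phage. This species has several matrix components, so several deletions may be needed. Exclude whatever the infected null forms. Unlike pollen blobs, such objects may be larger than the real ones, calling for a maximum area, applied to all wells, that preserves mature parental colonies. Where sizes overlap, label the matrix before judging the regulator.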